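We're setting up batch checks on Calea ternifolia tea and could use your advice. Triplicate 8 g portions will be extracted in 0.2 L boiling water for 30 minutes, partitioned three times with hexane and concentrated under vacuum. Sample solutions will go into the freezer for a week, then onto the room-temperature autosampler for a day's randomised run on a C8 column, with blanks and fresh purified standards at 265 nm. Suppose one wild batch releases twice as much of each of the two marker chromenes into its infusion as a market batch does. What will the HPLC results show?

Chromenes are fairly nonpolar, so three hexane partitions should recover most of what enters the infusion. Their conjugated ring system absorbs at 265 nm, and once the two markers are separated on the C8 column, each peak area is proportional to concentration within the detector's linear range.

The step I would think about is handling, since some chromene could be lost during vacuum concentration, the week in the freezer or the day on the autosampler, and fresh standards would not correct for that. To distort your comparison, though, the two batches would have to lose substantially different fractions. They contain the same markers, in the same solvent, under the same conditions. Freezer storage should slow degradation considerably, and randomising the run spreads any autosampler drift across both batches. If each lost 10%, for example, the absolute values would be slightly low but the ratio would still be two.

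The wild batch should therefore show both chromene peaks at the same retention times as the market batch and the standards, each with about twice the market batch's area, given equal final volumes and injections. Calibration against each standard will give about twice the amount per gram of herb, with some scatter among triplicates, and the ratio of one chromene to the other will be the same in both batches. Report the values as milligrams recovered from the infusion per gram of dry herb.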